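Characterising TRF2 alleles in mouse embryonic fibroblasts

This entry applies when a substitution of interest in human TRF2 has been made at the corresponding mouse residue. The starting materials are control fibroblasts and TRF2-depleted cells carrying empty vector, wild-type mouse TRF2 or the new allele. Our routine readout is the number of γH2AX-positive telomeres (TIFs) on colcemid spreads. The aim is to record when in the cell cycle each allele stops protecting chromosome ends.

A metaphase TIF may have formed before or after mitotic entry, and its appearance does not tell you which. Brief arrests normally reveal inherited damage because mitotic deprotection takes about four hours, but a TRF2 substitution can apparently shorten that interval.

1. Fix untreated interphase cells for every line. These provide the direct evidence of damage before mitosis.
2. Prepare parallel spreads after 2 h and 24 h in 100 ng/mL colcemid to sample early and prolonged arrest.
3. Verify that depletion increases nuclear TIFs and wild-type protein reverses this. Otherwise, low mutant counts are uninformative.
4. Subtract the wild-type rescue mean from the mutant mean within each assay and replicate. Keep nuclei and spreads separate, since they resolve foci differently.
5. Record a 2 h excess with normal nuclei as accelerated mitotic deprotection. A nuclear excess makes inheritance possible, while an excess confined to 24 h means prolonged arrest is still required.

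Evidence for acceleration comes from ectopic mutants in human fibroblasts. Effects do not always transfer between species, so classify each mouse allele afresh.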